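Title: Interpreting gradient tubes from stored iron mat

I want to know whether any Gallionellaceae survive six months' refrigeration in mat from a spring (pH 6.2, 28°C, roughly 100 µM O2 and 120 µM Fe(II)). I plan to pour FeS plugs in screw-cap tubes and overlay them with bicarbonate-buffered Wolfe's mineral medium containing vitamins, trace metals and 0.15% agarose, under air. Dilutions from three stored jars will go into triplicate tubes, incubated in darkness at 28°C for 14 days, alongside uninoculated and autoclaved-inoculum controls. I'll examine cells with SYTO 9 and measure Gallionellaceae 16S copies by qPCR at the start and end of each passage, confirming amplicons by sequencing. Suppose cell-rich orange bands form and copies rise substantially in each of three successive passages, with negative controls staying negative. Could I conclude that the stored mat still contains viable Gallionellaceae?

Imagining that every Gallionellaceae cell in the jars had died, I ask what could still produce these observations. Orange bands could, because ferrous iron oxidizes chemically where it meets oxygen. Other surviving bacteria could populate those bands, living on iron, sulfide or organic traces in the agarose, and both negative controls would remain clear of growth. SYTO 9 would not settle matters, since it stains dead cells too and cannot identify them. The claim therefore rests on the qPCR increase and the identity of its product.

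DNA from dead cells could certainly persist for six months in cold iron mat. However, it would be diluted at every transfer, whereas you require copies to rise within each of three passages. Iron oxides bind DNA and iron inhibits PCR, so changing recovery might imitate one increase, as might sampling a concentrated band after starting with dispersed material. Neither can keep replenishing a finite stock of template through serial transfers, and accumulating oxides would more probably depress the final counts.

Could the primers be following a different organism? Related bacteria might cross-amplify, but sequencing the amplicons addresses that, and 16S is generally adequate for a family assignment. Live Gallionellaceae introduced in the laboratory seem improbable, because they are fastidious organisms and contaminated reagents should also seed the negative tubes. I also considered whether 28°C is too warm, since some members prefer the cold, but it matches this spring. In any case, unsuitable conditions would undermine a negative result, and you are asking about a positive one. Growth might depend on companion organisms or on sulfur from the plug, but the cells would have to be alive either way.

I would go ahead as planned and, given those results, conclude that the stored mat contains viable Gallionellaceae. I am confident that the risk of a false positive is small, because repeated multiplication of an identified group requires at least some of its cells to have survived.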